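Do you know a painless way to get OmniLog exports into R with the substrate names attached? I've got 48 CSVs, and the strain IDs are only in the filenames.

I'd use the opm package, which reads OmniLog kinetic CSVs and knows the substrate names for the standard Biolog plates. It is no longer on CRAN, so you'll need the R-Forge version or a GitHub mirror. Assuming one plate per file, all the same plate type, and names like StrainA_rep1.csv, this should get you there:

```r
library(opm)
files <- list.files("exports", "\\.csv$", full.names = TRUE)

plates <- lapply(files, function(f) {
  p <- read_single_opm(f)
  metadata(p) <- list(
    strain = sub("_.*", "", basename(f)),
    file = basename(f)
  )
  p
})

x <- do.call(opms, plates)
dat <- flatten(x, include = list("strain", "file"), full = TRUE)
```

That gives you a long table with one row per well per time point, with substrate names in the well labels. Adjust the sub() pattern to suit your filenames, and try two files first. If you have several plate types, process each separately. For lag, slope, maximum and area under the curve, run do_aggr(x, boot = 0), which skips the slow bootstrapping.

If opm won't install or rejects your export format, the tidyverse route is short. Write a function that finds the header row starting with Hour, reads from there with read_csv(), adds the filename and plate type, and stacks the wells with pivot_longer(). Apply it to all 48 files, then left_join() a lookup table made from Biolog's plate maps. Join on both plate type and well, and watch for A1 versus A01.

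Before analyzing, run table(dat$strain) to catch filename typos, and check the plate type in the headers, since a wrong entry at setup can attach the wrong substrates without any warning. Avoid resaving the originals in Excel, which can alter the formatting enough to break the import.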